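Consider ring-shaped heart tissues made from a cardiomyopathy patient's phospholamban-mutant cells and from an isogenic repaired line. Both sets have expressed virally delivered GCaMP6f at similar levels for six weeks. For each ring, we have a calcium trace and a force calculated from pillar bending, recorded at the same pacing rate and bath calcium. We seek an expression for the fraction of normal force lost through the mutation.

These forces arise from genotype, transduction and prolonged calcium buffering acting together. Let C and M be mean untransduced control and mutant forces. The desired deficit is 1 − M/C.

Let transduction multiply these forces by vC and vM, and sensor expression by a further sC and sM. The mutant-to-control ratios become:

R(untransduced) = M/C

R(empty vector) = (M/C)(vM/vC)

R(sensor) = (M/C)(vM/vC)(sM/sC)

The sensor cancels only if sM = sC, which similar expression does not guarantee. Buffering can relieve calcium-driven damage, making sM greater than one, while weakening healthy rings, making sC less than one. More replicates merely sharpen the biased ratio.

The existing data supply only the third equation, so grow all three arms in both genotypes across independent batches, matching viral doses. Report 1 − R(untransduced). Dividing the third equation by the second isolates the distortion:

I = R(sensor)/R(empty vector) = sM/sC

Values above one indicate masking. Logarithms turn this into a genotype-by-vector interaction, so fit log force, accounting for batch, and exponentiate that term's confidence limits. Evidence across patient backgrounds is lacking, so estimate I in your own lines.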